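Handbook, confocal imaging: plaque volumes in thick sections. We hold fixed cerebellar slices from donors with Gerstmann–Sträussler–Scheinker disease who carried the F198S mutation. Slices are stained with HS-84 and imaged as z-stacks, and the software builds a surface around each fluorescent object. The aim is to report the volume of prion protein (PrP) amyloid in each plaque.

1. Measure cores with thioflavin S. In F198S cerebellum, HS-84 and pFTAA can leave true amyloid cores dark, although both label A117V plaques.
2. Immunostain adjacent slices for mid-region PrP and amyloid-β (Aβ). A bright HS-84 shell is probably Aβ, even where tau is absent. This attribution rests on matching patterns, so check it by double labelling.
3. Build surfaces only around thioflavin-positive, PrP-positive cores. Trim away Aβ rims, because thioflavin binds those too.
4. Never record a hollow HS-84 object as lacking amyloid, since its apparent cavity may be the core itself.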